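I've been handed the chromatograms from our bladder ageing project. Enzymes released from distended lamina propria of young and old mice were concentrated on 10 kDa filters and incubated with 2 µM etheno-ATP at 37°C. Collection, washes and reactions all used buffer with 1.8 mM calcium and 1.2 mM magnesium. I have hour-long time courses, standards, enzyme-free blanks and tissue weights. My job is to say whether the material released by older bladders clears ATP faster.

These traces reflect several enzymes acting together, and consecutive steps can respond differently to a change of ions. If calcium is chelated with EGTA while magnesium stays, this mixture can lose ATP faster and stop hydrolyzing ADP, which then accumulates. I couldn't predict that from NTPDase1's properties. The evidence across laboratories is mixed, so in an experiment that changed the ions I would check it with separate ATP and ADP reactions in every buffer.

My samples had the same calcium and magnesium from collection onward, with no chelator. There is no ion effect to untangle, and ATP disappearance directly answers the question. I'll do the usual analysis.

1. I'll confirm that collection times, final volumes and numbers of spins match, since handling can cost activity.
2. I'll identify and integrate the etheno-ATP, ADP, AMP and adenosine peaks, and convert areas to amounts with the standards.
3. At each time, I'll calculate ATP remaining as 100 × etheno-ATP / total etheno-purines. I'll also check that the total stays roughly constant.
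4. I'll inspect the blanks for starting impurities and spontaneous breakdown, so that I don't credit either to enzymes.
5. I'll plot each animal's whole time course. Where the logarithm of ATP remaining falls linearly, its negative slope gives a decay constant, from which I'll subtract any blank rate.
6. I'll compare ages with the mouse as the replicate, treating successive samples as repeated measurements. I'll report the difference with its confidence interval, both per preparation and per tissue weight, because larger bladders may release more enzyme.

If the older animals' curves fall more steeply, I can report that their released enzymes clear ATP faster in this buffer. The runs already in hand are the right ones for that comparison.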